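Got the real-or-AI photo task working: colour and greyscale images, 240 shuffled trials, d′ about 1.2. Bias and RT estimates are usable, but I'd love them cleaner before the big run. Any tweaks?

I'd leave the difficulty alone, since a d′ of 1.2 gives you plenty of both hits and false alarms, and work on making people's strategy more consistent. Tell them that half the images are real, assuming that's so, because otherwise their expectations feed straight into bias. Give 12 to 20 practice trials on separate images, and withhold accuracy feedback in the main task so they learn fewer tells as they go.

For cleaner RTs, the biggest gain is usually stopping people from occasionally spending ages hunting for artefacts. Ask for quick, accurate answers, keep a finger on each key, and set a deadline near your pilot's 95th to 98th percentile. A fixed exposure of about one second tightens things further, but may lower d′, so use it only if first impressions are what interest you. Preload each image during a fixation period of about 500 ms, and counterbalance the keys across participants.

Replace the full shuffle with four blocks of 60, each containing 30 real and 30 AI images in random order, with short rests between. I'd alternate colour and greyscale blocks, starting half the participants with each. When the two are mixed, people may treat greyscale itself as a sign of being artificial or authentic, which shifts bias, and switching may slow them. That may not happen with your images, so if the colour effect on bias or RT matters to you, randomly assign people to mixed and blocked versions and test whether it differs. Show each image once per person, swapping which version they see across participants, and match the real and AI sets for content, resolution and compression.

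In the analysis, a probit mixed model with participant and image effects gives steadier sensitivity and bias estimates than scoring each person separately. Analyse log RTs with the same random effects, check whether colour effects depend on block order, and decide exclusions now, such as responses under 200 ms. If you still need more precision for group effects, add participants rather than lengthening the session.

Before launching, sort the pilot images by accuracy and inspect the extremes for watermarks, garbled text or wrong labels, then try the final version on about five new people.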